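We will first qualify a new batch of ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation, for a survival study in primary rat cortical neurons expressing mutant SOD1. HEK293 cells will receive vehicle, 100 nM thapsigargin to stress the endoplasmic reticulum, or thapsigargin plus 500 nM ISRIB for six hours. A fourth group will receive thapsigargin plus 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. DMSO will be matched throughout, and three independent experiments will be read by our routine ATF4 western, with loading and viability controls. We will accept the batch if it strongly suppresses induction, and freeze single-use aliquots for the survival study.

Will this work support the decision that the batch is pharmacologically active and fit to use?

ATF4 is a suitable readout because its translation rises when phosphorylated eIF2α inhibits eIF2B, which is the step ISRIB counteracts. One question is whether your stress could overwhelm a good batch, since ISRIB loses effectiveness when eIF2α phosphorylation is very high. However, 100 nM thapsigargin in HEK293 cells is within the range where it works, and 500 nM ISRIB is well above its low-nanomolar half-maximal concentration. An active batch should give clear suppression, even if it is less complete than with the PERK inhibitor.

Could ATF4 fall in the ISRIB wells for some other reason? Solvent is matched, and the thapsigargin dose and timing are the same. Dying cells or underloaded lanes could weaken the band, but your viability and loading controls cover both. The vehicle group establishes that induction occurred, while GSK2606414 shows that it can be suppressed in the same experiment. That inhibitor can affect other kinases at 2 µM, but this matters little here, because acceptance rests on thapsigargin with and without ISRIB. Six hours allows ATF4 transcription to rise too, yet the extra message still depends on the same translational control. Three independent experiments are adequate for the large effect you require.

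The neurons will differ from this test in species, cell type and duration of stress. Because eIF2B is highly conserved between humans and rats, there is no good reason to expect a batch to engage one and fail against the other. Whether that engagement improves survival with mutant SOD1 is the question for your later study, and batch qualification does not need to answer it. Single-use frozen aliquots should keep the material you use comparable to the material you tested.

Yes, I am confident that strong, reproducible suppression of ATF4 with preserved loading and viability would support calling this batch pharmacologically active and fit to use. Go ahead as planned.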